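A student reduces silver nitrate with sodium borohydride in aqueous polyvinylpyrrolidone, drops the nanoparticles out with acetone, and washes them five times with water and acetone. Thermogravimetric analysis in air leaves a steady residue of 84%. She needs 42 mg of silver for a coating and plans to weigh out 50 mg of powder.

1. What could her quick calculation get wrong?

It counts the whole residue as silver. Sodium borate also survives heating, so 84% is an upper bound and she may underdose.

2. Why might five washes leave borate behind?

Borohydride becomes borate, which acetone can precipitate again in every wash. It may reach roughly a fifth of the crystalline material, although evidence is too thin for a fixed correction.

3. How should she find the dose?

She should digest a weighed portion in nitric acid, measure silver by atomic absorption, and divide 42 mg by the measured silver fraction.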